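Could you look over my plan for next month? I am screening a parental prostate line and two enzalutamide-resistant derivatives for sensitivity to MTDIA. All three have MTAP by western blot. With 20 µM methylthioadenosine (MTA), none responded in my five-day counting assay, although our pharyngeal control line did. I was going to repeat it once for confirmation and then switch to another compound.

Please spend that repeat on a course of at least 12 days. Another five-day run could reproduce the flat curves perfectly and still miss lines whose IC50s become nanomolar a week later. Your pharyngeal cells may simply respond sooner.

On day 0, start a broad MTDIA titration from roughly 1 nM at each of 0, 10 and 20 µM MTA, with matched wells lacking inhibitor. The supplement can change potency greatly. Replenish everything every two days.

On days 4, 8 and 12, take a small sample for a viable count and reseed the remainder with more room. Allow for the cells you removed, divide by the matched control, and find the dose giving 0.5. Label that IC50 with its day and MTA level.

Leave spare days for repeating odd readings or following an IC50 that is still declining, because this timing has been established in very few lines. You could blot for increased MTAP on day 4, though that would only hint at compensation. Keep all three as candidates unless they stay flat for the entire run.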